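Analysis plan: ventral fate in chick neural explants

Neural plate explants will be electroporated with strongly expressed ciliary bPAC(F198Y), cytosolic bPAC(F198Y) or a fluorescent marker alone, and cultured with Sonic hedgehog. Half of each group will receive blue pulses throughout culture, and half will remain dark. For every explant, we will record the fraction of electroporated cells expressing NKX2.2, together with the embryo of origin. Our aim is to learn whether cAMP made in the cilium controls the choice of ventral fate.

Sustained cAMP production can suppress Hedgehog-dependent ventral fate even when the cyclase is cytosolic. Evidence for this with bPAC is limited and comes from human forebrain organoids, so chick explants may differ. We will nevertheless classify illuminated cytosolic bPAC as an active treatment until shown otherwise. Using it as the baseline could hide a real effect shared by both constructs.

A forskolin pilot, starting at 500 nM, will test whether global cAMP elevation reduces NKX2.2. If so, we will expect reductions with both cyclases. Marker-only explants will provide the baseline for light exposure and dark activity.

For each construct, we will calculate D as the mean ventral fraction in darkness minus that in light. We will estimate D(ciliary) minus D(cytosolic) as a construct-by-light interaction with a 95% confidence interval, accounting for embryo. A ciliary response alone establishes only sufficiency, and an interval spanning zero does not establish equal potency.

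If both constructs respond, we will titrate light or expression downwards and measure cAMP in both compartments. Any claim of specificity will apply only to the dose and duration tested.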